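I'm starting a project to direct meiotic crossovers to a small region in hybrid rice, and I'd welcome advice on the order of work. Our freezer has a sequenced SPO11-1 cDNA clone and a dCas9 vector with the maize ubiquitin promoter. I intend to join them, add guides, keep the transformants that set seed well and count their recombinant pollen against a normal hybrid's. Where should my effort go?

Clone genomic SPO11-1 with all its introns, and leave the cDNA frozen, since that fusion will probably be inactive. Test whether your construct makes sterile spo11-1 nulls fertile, alongside dCas9-only plants. Ordinary transformants set seed using their own gene.

When counting pollen, process a two-parent pollen mixture simultaneously. Over short distances, false recombinants can equal genuine ones, so deduct the mixture's rate from both hybrid rates before dividing. This approach has not worked consistently across labs, so see whether any effect returns in the next generation.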